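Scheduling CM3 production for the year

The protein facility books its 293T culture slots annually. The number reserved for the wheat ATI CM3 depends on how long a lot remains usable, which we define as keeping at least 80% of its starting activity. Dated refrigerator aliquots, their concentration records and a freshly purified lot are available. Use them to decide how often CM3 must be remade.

1. Do not base the schedule on amylase or trypsin assays. Even fresh human-cell CM3 may inhibit neither, like Pichia-derived 0.19, CM1 and CM3, leaving no decline to track.
2. Titrate the fresh lot against α-glucosidase, its best-supported target. Evidence remains scant, so insist on a dose response before continuing.
3. Titrate the dated aliquots in identical buffer, since additives can shift rates, and compute 100 × IC50(fresh) / IC50(aged).
4. Book production at the longest interval over which values stay at or above 80%, so replacements arrive before stocks expire.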